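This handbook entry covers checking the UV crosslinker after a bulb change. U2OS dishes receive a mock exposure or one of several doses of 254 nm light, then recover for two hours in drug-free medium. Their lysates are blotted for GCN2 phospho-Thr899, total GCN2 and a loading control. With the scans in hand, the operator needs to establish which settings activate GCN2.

The Thr899 signal arises when activated GCN2 phosphorylates itself. It can be deceptive during A-92 titration, because that inhibitor may block eIF2α phosphorylation while the band persists. Reports of this are mixed, so check phospho-eIF2α whenever you dose A-92. These dishes contain no inhibitor, and the usual reading of Thr899 as an activation marker applies.

1. Measure unsaturated bands and subtract background, because saturation hides differences between settings.

2. Inspect the loading control, since uneven loading or transfer can imitate a response.

3. Divide phospho-Thr899 by total GCN2, so that changes in protein abundance do not count as activation.

4. Compare each ratio with the mock exposure on the same membrane, which accounts for basal activity and handling.

5. Repeat with independent cultures, because a small rise on one blot may be noise.

6. Log the settings that consistently raise the ratio as activating GCN2. Include the recovery time so that the next user can reproduce them.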